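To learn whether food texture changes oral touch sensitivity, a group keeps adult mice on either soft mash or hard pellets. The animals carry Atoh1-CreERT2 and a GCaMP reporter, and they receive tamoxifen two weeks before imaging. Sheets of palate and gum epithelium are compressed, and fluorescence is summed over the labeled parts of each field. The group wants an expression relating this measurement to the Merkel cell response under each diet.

The telling detail is the use of Atoh1-CreERT2 in the adult mouth, where it can label mainly non-Merkel cells. Let p be the share of background-subtracted baseline fluorescence coming from Merkel cells, M their fractional change during compression, and N that of the other labeled cells. Because fluorescence adds,

ΔF/F0 = pM + (1 − p)N.

Other epithelial cells respond to compression, so N is not zero, and motion correction cannot remove it. If p were 0.1 and both populations responded equally, nine tenths of the signal would be non-Merkel. Diet could change the total while leaving M untouched.

Since N is unknown, recovering M requires bringing p close to one. Estimate label purity for each tissue and diet by staining for GFP and keratin 8 and dividing double-positive area by GFP-positive area. This only approximates p, because brightness varies. The evidence for poor labeling is limited, so this check should decide whether the cross stays.

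If it fails, use VGLUT3-Cre, validate again, and measure single cell bodies, taking only clustered ones in gingiva. The existing sums describe labeled epithelial cells.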